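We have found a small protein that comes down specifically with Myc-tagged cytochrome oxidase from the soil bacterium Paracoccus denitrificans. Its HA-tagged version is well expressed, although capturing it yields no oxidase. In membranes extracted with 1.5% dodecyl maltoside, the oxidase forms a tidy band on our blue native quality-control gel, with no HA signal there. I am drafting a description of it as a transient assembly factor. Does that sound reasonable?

Run a detergent titration before you give it that name or rebuild the tag. At 1.5%, dodecyl maltoside may pull a small subunit off while leaving a perfectly tidy oxidase band. The unsuccessful HA capture adds no evidence against it, since permanent components can also co-precipitate from one side only.

Split one membrane preparation into equal portions and extract at 1.5%, 0.5%, 0.15%, 0.08% and 0.04%. Blot native gels for both tags wherever the oxidase remains soluble and assembled. Treat untagged bacteria identically, because an anti-HA cross-reaction can pass for a large complex.

If specific HA signal reliably joins the oxidase under gentler conditions, that and your existing pull-down justify calling it a subunit, although a tightly held client remains possible. If it never does, consider tagging the opposite terminus. With precipitation as your only evidence after that, write "oxidase-associated".

Laboratories disagree about when such losses occur, and your enzyme may not show one, so rely on your own series and repeat it with fresh membranes.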